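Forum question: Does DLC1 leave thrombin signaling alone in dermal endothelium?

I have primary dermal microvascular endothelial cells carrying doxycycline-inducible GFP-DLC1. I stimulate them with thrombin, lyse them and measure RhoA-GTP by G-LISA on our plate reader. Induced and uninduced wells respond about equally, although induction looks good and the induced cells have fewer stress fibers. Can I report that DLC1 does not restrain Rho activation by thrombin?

Best answer: Not yet. DLC1 can block Rho activation at the basal membrane of endothelial cells while total RhoA-GTP still rises. Pull-downs miss this. G-LISA also pools the whole cell and probably shares the weakness, though that is an inference, so keep it running alongside the following experiment.

Express low levels of dT-2xrGBD, a sensor that moves to endogenous active Rho, with GFP, GFP-DLC1 or catalytically dead GFP-DLC1-R677E. You need both controls because the mutant can act as a dominant negative. Plate on fibronectin-coated glass and use total internal reflection fluorescence (TIRF) microscopy to isolate the basal plane. Record every 10 seconds, from 3 minutes before thrombin until 12 minutes after.

Divide each footprint's background-subtracted mean intensity by its prestimulus average, and compare constructs at 2 minutes across at least three independent experiments. Check a vehicle addition and an inert membrane marker, since contraction also changes the signal.

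If both controls rise and DLC1 flattens the trace, you have evidence of local inhibition despite your G-LISA result.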